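A hasty reader, seeing mouse tissue unstained by two different antibodies, would declare their target absent. Yet a long proline-arginine repeat protein can escape both stains while being detectable in denatured extracts. Both need accessible protein, and it possibly adopts a shape that neither recognises.

Agreement can also create false success. A fluorescent reporter is often validated by staining for the protein whose expression it should follow. If the reporter includes a fragment that the antibody binds, the signals coincide even in the wrong cells. With the reporter, and possibly with the two stains, a single fault controls two apparently separate results.

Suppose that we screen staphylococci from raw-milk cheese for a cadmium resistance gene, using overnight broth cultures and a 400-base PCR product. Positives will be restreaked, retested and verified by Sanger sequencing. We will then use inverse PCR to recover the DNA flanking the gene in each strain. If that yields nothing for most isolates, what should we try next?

The belief that there is anything to recover rests on checks with a common point of failure, and these can all be wrong at once. The two screening PCRs correspond to the two stains, although their weakness is detecting too readily. The Sanger read, like the reporter's antibody, merely recognises the first test's product. Trace template satisfies all three, even at a thousandth to a millionth of carrier abundance, and can persist through five single-colony passages. Changing enzymes could waste weeks on strains that lack the gene.

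The next experiment should test carriage, which a reproducible, sequenced band has never established. Whereas the unstained protein calls for assaying denatured extracts, this problem calls for quantification. Run replicate qPCRs for the target and single-copy *tuf*, with a verified carrier, a noncarrier and an extraction blank. Set aside isolates at about 0.001 copies per genome or less. Genome-sequence those near one or above, which should also reveal the flanks, and search the raw reads because assemblies can omit plasmids.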